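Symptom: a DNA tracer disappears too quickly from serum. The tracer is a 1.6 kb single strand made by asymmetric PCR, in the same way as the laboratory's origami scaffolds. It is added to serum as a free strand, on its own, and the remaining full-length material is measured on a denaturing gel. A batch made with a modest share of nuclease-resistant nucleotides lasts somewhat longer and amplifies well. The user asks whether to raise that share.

Go ahead and raise it, as far as the yield of full-length product remains adequate. Holding α-thio-dNTPs to about 15–20% matters when the strand must fold with staples into wireframe origami, because heavier substitution spoils assembly before it stops PCR. This tracer is used as a free strand and read under denaturing conditions, so there is no assembly to spoil. Increase the share of all four modified nucleotides in steps, confirm the product length, and check on your usual serum gel that each increase buys more lifetime.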